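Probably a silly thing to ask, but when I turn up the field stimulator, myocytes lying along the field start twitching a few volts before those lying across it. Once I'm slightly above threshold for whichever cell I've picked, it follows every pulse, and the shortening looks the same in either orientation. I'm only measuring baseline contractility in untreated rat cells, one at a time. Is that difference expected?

Yes, that's expected. A myocyte lying along the field spans a larger voltage drop than one lying across it, so its ends polarize more and it reaches threshold sooner. Once triggered, the action potential is all or none, which is why the shortening looks the same. You can pool cells from both orientations.

Carry on setting the voltage for each cell, using about 20% above its threshold so that small changes in bath depth don't cost you beats. Bipolar pulses of 2 to 5 ms work well. When you have a choice, pick cells lying roughly along the field, since the lower voltage means less electrolysis over a long session.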